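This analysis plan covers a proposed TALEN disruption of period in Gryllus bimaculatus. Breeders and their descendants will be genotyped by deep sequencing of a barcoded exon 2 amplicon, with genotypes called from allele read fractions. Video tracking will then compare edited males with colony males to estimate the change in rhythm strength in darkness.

Read depth cannot reveal a chromosome that never amplifies. One colony of this species carries a natural period null deletion: homozygotes resemble failed PCRs, and heterozygotes should return only wild-type reads. We will therefore verify two intact copies in founder parents, mates and controls. Unless an uninjected animal shows two target alleles or has fully verified parents, we will run replicate exon 2 qPCR against a single-copy autosomal reference, scaled to a known two-copy cricket. Its accuracy here is unproven, so local validation comes first. We will retest low or unclear ratios and breed animals near 1.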